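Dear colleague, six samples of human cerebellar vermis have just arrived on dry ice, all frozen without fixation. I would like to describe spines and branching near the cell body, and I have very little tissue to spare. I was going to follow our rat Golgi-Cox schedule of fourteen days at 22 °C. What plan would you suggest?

The change that matters is to impregnate near 0 °C. At 22 °C, thawed human tissue autolyses, and you could forfeit roughly three quarters of the neurons you might have seen. Trim to 3 mm while scarcely thawed, drop into chilled Golgi-Cox solution, and keep the sealed jars dark in an ice-water bath for 30 days. Exchange for cold solution on days 1, 8, 15, 22 and 28. You will trade some distal reach for richer proximal detail. Replication is still thin, so check spines and branching on an offcut first.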